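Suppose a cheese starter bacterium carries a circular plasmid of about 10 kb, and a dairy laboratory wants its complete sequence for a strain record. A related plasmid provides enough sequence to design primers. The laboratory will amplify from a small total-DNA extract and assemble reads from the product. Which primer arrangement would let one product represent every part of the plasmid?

Let the circle have length L. Outward primers separated by a gap g give a product of length L − g, whose ends are primer sequence. The gap and both original sites therefore go unread.

Now turn the primers inward, at non-overlapping unique sites spanning s bases. A product ending at the first encounter with the reverse site has length s. One that passes that site, circles the plasmid, passes the forward site and ends at the reverse primer has length L + s. It has no gap, and each site occurs once as primer and once internally.

Geometry does not say that the longer product will accumulate. With PrimeSTAR GXL, L around 8–11 kb and s around 130 bp, both do. Why the short one fails to take over is unknown. Whether the internal sites retain primer-mismatching variants isn't established either, so important calls there require independent confirmation.

The laboratory should compare both orientations with GXL on diluted extract. If the inward pair gives the long band, it should purify and sequence it, assemble de novo and merge the overlap to recover L.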